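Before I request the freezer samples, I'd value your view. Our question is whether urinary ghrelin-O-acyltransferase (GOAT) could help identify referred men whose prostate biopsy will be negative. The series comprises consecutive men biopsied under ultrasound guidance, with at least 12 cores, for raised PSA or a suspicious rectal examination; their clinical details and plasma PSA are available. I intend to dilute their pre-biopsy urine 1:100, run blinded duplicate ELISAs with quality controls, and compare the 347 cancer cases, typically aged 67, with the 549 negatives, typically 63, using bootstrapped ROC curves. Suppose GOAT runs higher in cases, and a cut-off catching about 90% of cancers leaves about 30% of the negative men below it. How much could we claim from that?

A ROC curve describes how well a marker separates two groups, whatever the reason for the separation, so it is most useful when the subjects resemble those who would take the test. Your consecutive referrals do, and blinded assays on pre-biopsy urine protect the comparison.

I do wonder whether GOAT might partly track age, PSA or the rectal findings, since the groups are unmatched. But a four-year gap is roughly half a typical standard deviation in age, so GOAT would have to follow age very closely to get much separation that way. More importantly, overlap with any of these would not undo its ability to sort referred men, and matching would distort the population you care about. It bears on the further question of added value, which you can address by comparing clinical models with and without GOAT.

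Now for the numbers. About 165 negative men and 35 men with cancer would fall below the cut-off. That is 200 of 896, so roughly 22% of biopsies could be avoided at the cost of missing one cancer in ten. The chance of a negative biopsy would rise from 61% overall to about 82% with a low result.

You could claim that urinary GOAT modestly helps identify biopsy-negative men in this referral setting. Report the bootstrap intervals and the grades of the missed cancers, and describe the cut-off as awaiting independent validation. I would request the samples.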